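# Keeping blended peptides in electrospun PVA membranes

When you blend short adhesion peptides into a cell culture scaffold, making the fibers water-stable may not secure the peptide. In electrospun polyvinyl alcohol (PVA)/poly(acrylic acid)/glutaraldehyde membranes cured in HCl vapor, peptide leaches gradually over a day in water. After the usual water soak, the fibers look intact, yet cells clump or detach. Soaking in 1 M NaOH instead retains the peptide without separate coupling.

## Why it works

Cells adhere better after NaOH treatment because peptide stays in the membrane. How NaOH holds it there is unknown, so don't assume a covalent bond.

## What to do

1. Stir 100 µg/mL peptide into 10% w/v PVA and 0.2% w/v poly(acrylic acid) at 85 °C for 12 hours. Cool to 25 °C, mix in glutaraldehyde to 2%, and spin.
2. Heat at 60 °C for 40 seconds, then cure in HCl vapor for 2 minutes.
3. Soak in 1 M NaOH for 12 hours at room temperature. Make this the first soak.
4. Wash with culture medium until its pH stays normal.

Expect little or no peptide release and less clumping, though not necessarily the spreading that a fibronectin coating gives. Adding more peptide does not substitute for NaOH.

## How to check

Soak membranes with and without peptide in either water or 1 M NaOH for 12 hours, then wash to the same pH. A few hours after seeding, shake at 50 rpm for 10 minutes and measure attached cells. Cell counts from unshaken wells can hide the difference.

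A gain only with peptide plus NaOH means the method works. An equal gain on NaOH-treated plain PVA points to a surface effect. If water gives an equal peptide benefit, check that it lasts through your culture period before skipping NaOH, because leaching and clumping build up over time.

## How far it reaches

In this formulation, the adhesion benefit holds for several short peptides, including RGD, and several cell types. Labeled RGD stays put for a further day in water after treatment and drying. Check retention first in medium or over weeks, and don't assume that the method carries over to other formulations, whole proteins or alkali-sensitive peptides.

## When the usual approach is right

A water soak is fine for a peptide-free scaffold, though cells clump on it in prolonged culture. Coating with fibronectin or laminin at 10 µg/mL supports spreading without blended peptide. But if adhesion depends on peptide blended into these fibers, soak in NaOH after curing, then wash.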